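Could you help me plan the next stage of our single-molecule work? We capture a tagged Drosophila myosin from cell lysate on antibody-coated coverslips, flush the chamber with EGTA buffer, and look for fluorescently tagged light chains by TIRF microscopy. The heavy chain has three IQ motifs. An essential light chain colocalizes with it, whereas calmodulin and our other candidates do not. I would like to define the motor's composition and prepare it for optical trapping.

A colocalized spot arises when a chain stays attached from the flush until imaging. Your chamber thus selects for slow dissociation just as washed beads do. Calmodulin could occupy most of the functional neck in EGTA and leave no spots. The precedent is narrow, so test it as follows.

1. Capture and flush in 1 mM EGTA and, in parallel, 1 mM calcium. Include an IQ-deleted control for each. Pursue specific partners from either chamber, and pursue calmodulin even if both are blank.

2. Express the heavy chain together with essential chain and calmodulin. Keep free calmodulin present during purification.

3. Spend most of your effort on gliding titrations in EGTA. Vary each chain alone and then together, covering about 0–10 µM calmodulin. Fit rising curves to v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the gain. Rescue points to empty sites. If extra essential chain reduces the rescue, provide it solely through coexpression and trap in saturating calmodulin. A fully occupied motor that ignores additions needs no supplement.

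4. Coexpress each IQ motif on a soluble carrier with each candidate. Stoichiometric copurification locates a tight site, but isolated motifs can bind poorly, so negatives settle nothing.

5. Pellet the motor with actin and determine the light-chain ratio against purified standards of each. Get the total from the complex's mass, using gentle crosslinking in a glycerol gradient followed by size exclusion with multiangle light scattering. You need both because the chains weigh about the same. Avoid calibrating heavy chain with albumin.

6. Confirm that recruitment in cells requires the IQ motifs, since a nonnative set of chains can also give full speed.

Even if calcium improves capture, leave it out of the trapping buffer, because it can slow myosins or strip their calmodulin.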